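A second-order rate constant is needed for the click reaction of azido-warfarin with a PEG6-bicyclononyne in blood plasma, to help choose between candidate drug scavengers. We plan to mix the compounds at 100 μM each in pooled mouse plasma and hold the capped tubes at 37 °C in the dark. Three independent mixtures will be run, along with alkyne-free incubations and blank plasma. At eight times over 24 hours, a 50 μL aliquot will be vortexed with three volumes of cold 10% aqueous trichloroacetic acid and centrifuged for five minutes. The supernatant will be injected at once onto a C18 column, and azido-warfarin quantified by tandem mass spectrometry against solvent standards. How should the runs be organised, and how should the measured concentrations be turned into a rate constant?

Change the extraction before running the time course, because this procedure is unlikely to give a valid rate constant. Precipitate with cold acetonitrile containing an internal standard, and calibrate with spiked plasma processed identically.

Warfarin is roughly 99% albumin-bound, and its azide should also bind strongly. Acetonitrile would release and dissolve it, but aqueous trichloroacetic acid leaves it neutral and poorly soluble, so much of it will probably go down with the pellet. Solvent standards cannot correct for that. Even a constant loss matters in second-order kinetics: 25% recovery would inflate the fitted constant fourfold. The alkyne-free tubes would reveal the loss, but could correct it only if recovery were independent of concentration.

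Check recovery across the working range, then stagger the three mixtures so that each aliquot is injected promptly, including a time-zero sample and matched controls. With equal starting concentrations and stable reactants, fit C = C₀/(1 + kC₀t) to each mixture. Report the mean and standard deviation of k in M⁻¹ s⁻¹ as an apparent constant in plasma.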